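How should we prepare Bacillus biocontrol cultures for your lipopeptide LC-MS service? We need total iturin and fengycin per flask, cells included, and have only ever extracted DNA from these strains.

Extract a measured portion of whole culture with methanol, without spinning the cells out first. That captures dissolved and cell-associated iturin and fengycin together, and LC-MS is usually sensitive enough that you need no concentration step. Unlike a DNA prep, it needs no lysozyme, kit or detergent.

Grow three flasks per strain and harvest at a consistent time, typically 48 to 72 hours. Record the OD and the final volume, which is easiest if you weigh each flask empty beforehand. Let the foam settle, swirl in the ring on the wall and disperse any pellicle thoroughly, because all three can hold much of the product. If a pellicle will not break up, extract the entire flask.

Pipette 1 ml of mixed culture into 4 ml of LC-MS grade methanol in a polypropylene tube. Vortex for a minute, then shake for 30 minutes at room temperature, adding ten minutes in a sonic bath if you have one. Spin at about 4,000 g for 15 minutes and keep the supernatant. Re-extract the pellet with 1 ml of methanol, pool, and make up to 6 ml. Spin 1 ml at full speed in a microcentrifuge and transfer it to a glass vial with a PTFE-lined cap. Avoid filters, which can bind lipopeptides.

Store the extracts at minus 20 °C and send them cold, declared as containing methanol, keeping the remainder as backup. Include uninoculated medium extracted identically, and tell us the medium recipe. Leave out Tween and antifoam if possible, since they suppress ionization. Ask for each family's homologues to be summed against standards. The total per flask is the extract concentration multiplied by six and by the culture volume.

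Send two or three pilot samples first to check levels and spike recovery. For weak producers, bring 20 ml of whole culture to pH 2 with HCl, refrigerate overnight, spin, and extract the pellet twice with 2 ml of methanol, adjusting the calculation accordingly.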